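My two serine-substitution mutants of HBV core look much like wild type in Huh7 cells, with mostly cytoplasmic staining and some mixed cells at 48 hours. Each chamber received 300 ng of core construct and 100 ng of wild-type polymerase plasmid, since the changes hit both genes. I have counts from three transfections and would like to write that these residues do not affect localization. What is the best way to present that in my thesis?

Repeat the staining before writing that conclusion. Your 1:3 mix may conceal a nuclear shift, because cotransfected polymerase favors cytoplasmic core. Keep core at 300 ng and bring polymerase under a fifth of that, say 40 ng, replacing the difference with empty vector. That limit is only a rule of thumb, so include chambers with no polymerase and see whether the mutants remain cytoplasmic. Judge them against wild type at identical dose, fixation time and antibody, as it can also be nuclear early or at low levels. Blot to check that expression is similar.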